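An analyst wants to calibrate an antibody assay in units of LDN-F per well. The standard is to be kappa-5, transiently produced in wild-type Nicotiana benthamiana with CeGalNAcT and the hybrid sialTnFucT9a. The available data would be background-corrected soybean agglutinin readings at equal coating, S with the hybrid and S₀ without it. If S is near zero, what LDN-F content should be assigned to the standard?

Begin with what generates the reading. Divide the glycan branches into four fractions: u has exposed GalNAc, f carries LDN-F, g ends in fucosylated GlcNAc, and r covers everything else. Then u + f + g + r = 1.

Only the first class binds the lectin. Even with an ideally linear response, S/S₀ = u/u₀, where u₀ is the exposed fraction in the control. A zero reading therefore gives f = 1 − g − r, with both g and r unmeasured.

The tempting formula, conversion = 1 − S/S₀, requires every lost binding site to have become LDN-F, so that f = u₀ − u. This holds for purified LDN and purified enzyme, at equal loading and without glycosidases, because GalNAc cannot go missing. In these leaves, the hybrid makes g substantial and f limited. Whether GalNAc is never attached or is later removed is unknown, and the algebra is the same either way. The formula overstates the standard's content, and every value calibrated against it inherits the error.

We therefore need a measurement that separates f from g. The two products differ by one GalNAc residue, or 203 Da, which leads to these steps.

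1. Purify the carrier and the control made without added fucosyltransferase, release their glycans and label with anthranilic acid.
2. Collect negative-ion MALDI-TOF spectra.
3. Because mass alone leaves some structures ambiguous, digest with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase together, and collect spectra again.
4. Compare LDN-F at m/z 1860 with resistant fucosylated GlcNAc at 1657, taking both with core xylose and fucose. This shows the product balance, though an absolute amount per well needs its own quantification.

Assign no content from S. Remake the standard with schistosome FucTD or FucTE, which give mostly LDN-F here, and proceed to quantify it once the spectra show LDN-F dominant and the lighter product absent.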